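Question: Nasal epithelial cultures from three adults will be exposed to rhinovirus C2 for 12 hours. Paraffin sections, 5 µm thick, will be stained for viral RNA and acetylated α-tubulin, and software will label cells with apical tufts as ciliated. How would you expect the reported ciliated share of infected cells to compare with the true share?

Model answer: Recognition here relies on something that an unhealthy cell may stop displaying, which selectively hides affected cells. Receptor-binding probes can likewise miss impaired T cells in tumours, probably because their receptors are too sparse or weak. If infection disturbs tufts, the reported share will be too low, falsely implicating other cell types.

With genotype C15, ciliated cells can lose apical tubulin by 12 hours but keep FOXJ1. Reports conflict, and C2 must be checked for itself. Add FOXJ1, score cells with identifiable nuclei, and verify that tufted infected cells retain it. Look for more tuftless FOXJ1-positive cells than in mock sections. Provided FOXJ1 is stable, use it for identity and report cilia as a separate outcome.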